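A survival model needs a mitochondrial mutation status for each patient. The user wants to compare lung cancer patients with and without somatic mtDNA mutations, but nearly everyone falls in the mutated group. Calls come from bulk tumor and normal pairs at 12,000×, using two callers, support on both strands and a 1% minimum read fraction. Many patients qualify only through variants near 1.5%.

False calls may be putting patients in the wrong group, because systematic errors can pass all these filters regardless of depth. Before fitting the model, reassign status using only variants above 5%. Then pool the excluded calls into 1–2%, 2–3% and 3–5% bands and compare their substitution spectra with the retained calls. Surplus T>G or weaker strand bias points to artifacts, although your workflow may show another pattern. Restore bands from the top down, stopping at the first mismatch. Describe the negative group as having no mutation above the chosen threshold.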